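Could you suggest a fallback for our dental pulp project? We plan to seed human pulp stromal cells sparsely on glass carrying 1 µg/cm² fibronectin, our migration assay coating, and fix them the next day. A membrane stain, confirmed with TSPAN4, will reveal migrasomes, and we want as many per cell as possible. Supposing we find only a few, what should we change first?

Most people would wonder whether you are recognising the right structures, but your TSPAN4 confirmation covers that. I would look instead at the recipe borrowed from an assay with a different goal. Such a recipe favours the activity it was designed for, and adjusting its strength tells you little about other ways of reaching your own goal. Yours was designed for movement, whereas you need vesicles on fibres. If pulp cells can make those without travelling, you could work through a whole fibronectin series and wrongly decide that their yield cannot be improved.

That is only a suspicion for pulp cells, but primary human marrow stromal cells do produce migrasomes just by pulling in their edges. They give more per cell at 24 hours on poly-L-lysine than on fibronectin, probably through firmer anchorage.

So change the kind of coating first. Apply poly-L-lysine at 5 µg/cm², which is 0.2 mL of 50 µg/mL over 2 cm², beside fibronectin at 5 µg/cm². Fix at 24 hours and image all round each cell. Score over 50 cells per surface in three independent experiments, and switch if poly-L-lysine has the higher median each time.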